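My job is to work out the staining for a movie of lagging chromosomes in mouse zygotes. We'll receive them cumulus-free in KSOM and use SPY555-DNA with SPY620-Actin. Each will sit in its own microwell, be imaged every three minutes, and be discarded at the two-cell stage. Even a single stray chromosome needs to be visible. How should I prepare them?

Losing track of which embryo is which won't be a problem with one per well.

The demanding part is detecting a tiny object with a label that must arrive through an outer layer. It's easy to assume that a porous layer makes no difference to a small molecule, but size alone can't guarantee strong staining. These embryos will arrive in their zona pellucida, and if they stain faintly I could miss laggards and undercount errors.

Taking the zona off is reported to improve labeling greatly, although the evidence is qualitative and nobody knows why. Nothing downstream needs it, so I'll dissolve it in acid Tyrode's, watching continuously, and wash at once through several KSOM drops. Then I'll stain for 1.5 hours without oil, with the DNA dye at 1:1,000 and the actin dye at 1:2,000. I'll set exposures on zona-free embryos, since values from intact ones could saturate them.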